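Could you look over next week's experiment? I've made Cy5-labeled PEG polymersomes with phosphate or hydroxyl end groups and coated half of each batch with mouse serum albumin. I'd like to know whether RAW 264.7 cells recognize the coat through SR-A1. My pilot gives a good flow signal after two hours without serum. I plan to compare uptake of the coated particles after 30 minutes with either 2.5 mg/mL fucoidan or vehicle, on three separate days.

Put the uncoated halves through both treatments too, using washed cells. That much fucoidan will probably increase their uptake, and the same boost could disguise inhibition of your coated particles. For each chemistry and day, divide the background-subtracted fucoidan median by its vehicle counterpart. Compare bare and coated responses through the coating-by-fucoidan interaction on log fluorescence. Against a bare increase, a coated decrease supports recognition, no change may mean masked blockade, and a matching increase offers no evidence of recognition. Follow up either of the first two with SR-A1 knockdown.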